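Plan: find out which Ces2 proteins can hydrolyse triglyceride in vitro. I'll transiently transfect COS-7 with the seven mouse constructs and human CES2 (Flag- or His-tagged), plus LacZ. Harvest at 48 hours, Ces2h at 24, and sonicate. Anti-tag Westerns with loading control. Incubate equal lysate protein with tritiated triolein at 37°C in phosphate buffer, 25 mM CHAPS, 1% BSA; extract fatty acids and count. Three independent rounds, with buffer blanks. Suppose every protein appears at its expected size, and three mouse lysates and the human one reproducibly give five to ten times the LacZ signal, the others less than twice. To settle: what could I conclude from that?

Equal lysate protein does not mean equal enzyme. Transient expression can vary severalfold between constructs, Ces2h has had half as long to accumulate, and Flag and His band intensities cannot be compared directly. Each signal therefore reflects both how much enzyme is present and how well it works.

Does that affect the question of which proteins can hydrolyse triglyceride? For the four positives, it does not. Abundant expression can magnify an existing activity, but a protein unable to cleave triolein would not do so merely by being plentiful. LacZ accounts for endogenous COS-7 lipases and the general effects of transfection, the blanks cover free fatty acid in the substrate and spontaneous hydrolysis, and five to ten times LacZ over three rounds is well clear of both.

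Amount would matter for ranking the enzymes or declaring one wholly inactive. After subtracting LacZ, the positives have four to nine times the background activity and the others less than one, a gap of more than fourfold. The Westerns exclude outright failure of expression, although a faint band with a low signal would leave room for real activity. That applies particularly to Ces2h if it falls in the low group. The order within the positives carries no information about activity per molecule without measuring enzyme amounts on a common scale, which this question does not require.

Conclusion to record: three mouse Ces2 proteins and human CES2 confer clear triglyceride hydrolase activity in vitro, releasing fatty acid from triolein at five to ten times the control level in COS-7 lysates. The other four mouse proteins are expressed at their expected sizes but give little or no activity above control under these conditions. Report the results as fatty acid released per hour per milligram of lysate protein, with the Westerns alongside.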